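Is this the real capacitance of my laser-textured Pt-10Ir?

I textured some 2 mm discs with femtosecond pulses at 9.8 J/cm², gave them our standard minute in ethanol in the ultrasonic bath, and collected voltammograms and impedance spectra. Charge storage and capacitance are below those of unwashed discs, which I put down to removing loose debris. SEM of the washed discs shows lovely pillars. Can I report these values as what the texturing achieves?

They probably understate it. Unwashed discs do get a temporary boost from loose nanoparticles, but your bath can also tear away actual microstructure, in fragments as big as 5–10 µm. Plenty of texture survives, so pictures taken only afterward will not reveal this. Nor would a plateau with longer washing, because the damage may come early.

Make fresh discs and divide them among CO₂-snow cleaning, your bath and no cleaning, with three or more in each group. Point the snow nozzle about 30° to the stage, using the lightest spray that clears the particles. Most importantly, photograph the same pillars before and after treatment. Expect snow to chip them too, though only up to about 2–4 µm.

Run 45 voltammetry cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V versus Ag/AgCl) and image again. Among groups that change much less than the unwashed discs, compare charge storage and Randles-fit capacitance per area. Snow should be about as stable and retain more of both. The supporting evidence is small, so report the difference you measure.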